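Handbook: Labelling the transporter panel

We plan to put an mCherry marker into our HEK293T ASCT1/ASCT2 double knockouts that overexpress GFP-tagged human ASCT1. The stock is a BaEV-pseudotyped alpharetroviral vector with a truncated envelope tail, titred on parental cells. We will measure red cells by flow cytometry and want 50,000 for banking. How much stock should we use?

1. Do not dose from the parental titre. It mainly reflects ASCT2, and entry through human ASCT1 in these cells is hundreds of times weaker. MOI 3 labels roughly 0.1%.
2. If labelling is all you need, use VSV-G, which works without ASCT2.
3. If BaEV is required, first test MOI 0.1, 1 and 3 on target, parental and double-knockout cells, with mock and VSV-G controls. Count at least 100,000 cells per sample on day 3, because positives will be rare.
4. Commit only if the background-subtracted fraction can supply 50,000 cells.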